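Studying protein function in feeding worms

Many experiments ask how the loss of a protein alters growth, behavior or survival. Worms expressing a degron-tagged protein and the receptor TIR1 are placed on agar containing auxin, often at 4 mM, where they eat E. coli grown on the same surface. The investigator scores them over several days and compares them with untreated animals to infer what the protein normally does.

Test the phenotype on both water-dissolved K-NAA and ethanol-dissolved IAA before committing to either, and treat chemical form and solvent as experimental variables. The two auxins can produce different outcomes for unexplained reasons, and neither is superior for every target. Weak or negative findings from only one are therefore provisional.

Run tagged and untagged animals in every condition. Plain agar is the control for K-NAA. For IAA, match the ethanol by multiplying its percentage in the stock by the ratio of final to stock auxin concentration. Begin with 4 mL of 250 mM stock per liter, giving 1 mM, and use more only when depletion is insufficient.

High doses can also change the diet. IAA at 4 mM restricts lawn growth, and the obvious substitute, NAA in ethanol, should not be expected to restore it. Lawns appear to fare better on K-NAA, its potassium salt, despite the shared active ion. Because the size and cause of this difference are unsettled, examine identically seeded plain, solvent and auxin plates, and give equal portions of concentrated bacteria wherever growth is uneven.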